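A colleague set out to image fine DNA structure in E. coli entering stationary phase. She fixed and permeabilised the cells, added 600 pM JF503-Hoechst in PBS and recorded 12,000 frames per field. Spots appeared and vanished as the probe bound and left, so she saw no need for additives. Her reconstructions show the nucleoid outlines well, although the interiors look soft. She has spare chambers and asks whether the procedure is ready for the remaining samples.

The procedure works, but she should change the buffer before continuing. Binding does supply the blinking in this kind of PAINT imaging, yet the solution also affects brightness. Rhodamine–Hoechst probes yield more photons per frame in Tris with cysteamine (MEA) than in PBS, and JF503-Hoechst benefits most. Expect localisation uncertainty to fall by about a third. Since uncertainty scales roughly as 1/√N for N photons, that is like doubling the signal. Thiols drive many dyes dark, but these probes keep similar binding times, so that worry is no reason to leave MEA out.

I recommend the following procedure.

1. Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes, then wash.
2. Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl. Set the pH to 8.0 after the MEA is in. An oxygen scavenger is unnecessary.
3. Start with 400 pM probe and work towards 800 pM, stopping while spots remain separate.
4. Collect 10,000–15,000 frames of 20–30 ms under inclined (HILO) illumination at 1–5 kW/cm². This suits binding events of about 20–50 ms.
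5. Image the same cells in PBS and in the new buffer at identical settings, with at least three washes between them. Compare photons per frame and nearest-neighbour (NeNA) precision on unmerged localisations.
6. Check that events have not shortened, which could signal induced blinking, and that the localisation rate is steady. Then merge consecutive localisations and reconstruct.

The evidence is limited to fixed E. coli and to whole recipes, so MEA itself is not proven to cause the gain. She should use the complete mixture, adding a matched MEA-free control if she wants to isolate the thiol's role. If she later includes PAmCherry, which reducing buffers can impair, she should use thiol-free 150 mM Tris at pH 8.0.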